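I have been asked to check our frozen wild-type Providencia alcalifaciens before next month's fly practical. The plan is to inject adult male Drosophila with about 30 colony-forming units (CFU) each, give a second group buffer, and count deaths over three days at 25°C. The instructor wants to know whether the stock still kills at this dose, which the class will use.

Do I need a second dose? I would if I were about to call a gene dispensable. A mutant of this bacterium can kill flies like its parent at about 30 CFU, yet kill later and less often at about 10, so overlapping curves call for another comparison just below the fully lethal dose, with matched viable counts.

But I have only wild type, and the question is simply whether it kills at the class dose. I will inject about 30 CFU, plate the inoculum, and approve the stock if those flies die on schedule while the buffer group stays healthy.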